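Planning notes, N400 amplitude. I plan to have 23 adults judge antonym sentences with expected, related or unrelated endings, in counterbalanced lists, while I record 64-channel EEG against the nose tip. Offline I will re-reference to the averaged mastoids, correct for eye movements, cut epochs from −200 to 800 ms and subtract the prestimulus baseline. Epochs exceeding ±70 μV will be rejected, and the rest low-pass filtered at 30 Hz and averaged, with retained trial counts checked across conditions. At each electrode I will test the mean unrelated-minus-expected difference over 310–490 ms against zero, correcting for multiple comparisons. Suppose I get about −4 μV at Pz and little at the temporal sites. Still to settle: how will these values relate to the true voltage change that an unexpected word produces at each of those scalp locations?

It helps to follow the signal outward from the cortex. An unexpected word changes synaptic currents, and the part that doesn't cancel locally spreads through the head, making some regions more negative and others more positive. That field reaches the nose and mastoids too. Your amplifier records each site minus the nose, so anything common to both is already lost. Re-referencing removes the nose's contribution exactly and subtracts the mastoid average in its place.

The later steps mostly preserve that difference. Eye correction can remove a little brain signal, mainly frontally. Baseline subtraction and rejection should cost little if the conditions have similar baselines and retained counts, and a 30 Hz filter barely touches so slow a wave. Averaging over trials and 310–490 ms gives a window mean, smaller than the peak. None of these steps restores what the reference subtracted.

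The issue is therefore how much the mastoids respond to the word. They would need to change by much less than a microvolt to count as neutral, and you can't assume that, given their proximity to temporal lobe generators. For illustration, if they shift by +1 μV against an ideal distant reference, your −4 at Pz corresponds to −3, and a temporal zero corresponds to +1. Similarly, if your effect averages −2 μV across the cap, an average reference would give −2 at Pz and about +2 temporally, potentially changing which sites are significant. That reference isn't a true zero either, because the cap misses the underside of the head.

Your values will be each site's change minus the change at the mastoids, so all share an unknown offset from any absolute local value. Report the −4 μV as a valid N400 effect relative to averaged mastoids. Little temporal effect means those sites changed about as much as the mastoids, and doesn't show that they were unaffected. The roughly 4 μV difference between Pz and the temporal sites survives any common reference, so use such contrasts, or a surface Laplacian, for claims about distribution.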